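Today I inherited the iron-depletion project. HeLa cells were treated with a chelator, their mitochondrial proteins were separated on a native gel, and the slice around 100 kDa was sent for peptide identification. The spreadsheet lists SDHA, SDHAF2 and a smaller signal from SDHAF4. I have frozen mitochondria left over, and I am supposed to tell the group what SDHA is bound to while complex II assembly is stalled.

My first impulse is to add the three masses and call it a trimer. But peptides only tell me what reached that slice. SDHAF4 is disordered, so it could slow a genuine trimer enough to miss the slice entirely, and still turn up there as its own oligomer.

I therefore need to see where the candidates actually travel. I'll titrate each purified protein on native and SDS gels, looking for ladders that vanish on denaturation. I'll also prepare both SDHA pairs and the trimer at 4 °C, verify them, and run them alongside the leftover material, blotting top to bottom for each protein. Should I add membrane subunits, I'll spike those standards into extract so they meet the same lipid and detergent.

If SDHAF4 takes SDHA up to roughly 150 kDa, my working answer becomes SDHA–SDHAF2, perhaps with free SDHA, plus unattached SDHAF4 oligomers. That last part is only inferred at endogenous levels, so I'll want knockout, rescue and pull-down evidence. Labs disagree on these positions, and anyone repeating this should measure them afresh.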